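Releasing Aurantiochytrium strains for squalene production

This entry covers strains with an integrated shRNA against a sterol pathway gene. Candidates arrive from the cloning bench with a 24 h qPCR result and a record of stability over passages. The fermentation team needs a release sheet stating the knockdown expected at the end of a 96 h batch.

1. Check for native or introduced RNA-dependent RNA polymerase (RdRP). Without this amplifier, silencing may fade despite a steady promoter.

2. Treat the early result as probably optimistic if RdRP is absent. Passage records compare equally aged cultures and cannot reveal fading.

3. Assay three independent transformants at 24, 60 and 96 h. Schizochytrium's provisional 20-point allowance, based on recovery with added RdRP, may not fit this organism.

4. Report 1 − R_shRNA/R_parent using normalised transcript levels (R) at 96 h, because the sheet must describe the batch's end.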